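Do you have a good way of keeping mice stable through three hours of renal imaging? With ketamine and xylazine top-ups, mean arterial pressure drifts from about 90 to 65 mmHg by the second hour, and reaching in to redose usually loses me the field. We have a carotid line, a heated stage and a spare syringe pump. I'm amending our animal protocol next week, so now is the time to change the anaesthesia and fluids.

I'd switch to isoflurane, which gives steady depth without touching the mouse. Induce at 3 to 4% and maintain at about 1 to 1.5% in oxygen-enriched air through a fixed nose cone, with scavenging. Use the lowest level that abolishes the toe pinch response, since it also lowers pressure. Add buprenorphine, 0.05 to 0.1 mg/kg subcutaneously, before surgery.

Your drift probably reflects accumulating anaesthetic plus fluid loss, so use the spare pump for warm saline through a jugular or tail vein catheter at about 10 ml/kg/h, or 0.25 ml/h for a 25 g mouse. Adding 1 to 2% albumin helps maintain volume. Count carotid flushes and dye in the total, cover the exposed tissue, and control heating from a rectal probe at 37 °C, using an objective heater if you have one.

Aim for a mean pressure above 80 mmHg. If it falls, check depth and temperature, then give 0.1 ml of saline slowly. Run all lines outside the enclosure before choosing a field.

If you can't get a vaporiser, infuse ketamine continuously after your usual induction, with little further xylazine, at a rate agreed with your vet. Put both regimens in the amendment as dose ranges, along with fluids and optional ventilation, and pilot two or three mice, since changing anaesthetic can shift renal baselines.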